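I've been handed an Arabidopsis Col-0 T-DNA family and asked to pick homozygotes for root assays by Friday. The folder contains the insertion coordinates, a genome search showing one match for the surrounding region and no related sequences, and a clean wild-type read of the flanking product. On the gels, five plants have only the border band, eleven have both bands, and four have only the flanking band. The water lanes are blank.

The single match in the genome search is what catches my eye, because it tells me that this locus has no close copies.

In a polyploid or a duplicated region, I wouldn't be satisfied by the clean wild-type read. Once both target alleles are interrupted, flanking primers can settle for a related locus and make a homozygote look hemizygous. I would then need to sequence that band from the two-band plants themselves. Here I have a diploid with a unique target, so that sequencing is unnecessary and I can score the gels directly.

I'll call the five border-only plants homozygous, the eleven with both bands hemizygous, and the four flanking-only plants wild type at this site. For twenty offspring of a selfed hemizygote, I expect about five, ten and five, so the segregation gives me no reason to doubt the insertion either.

I'll tag the five homozygotes for seed, keep the wild-type siblings for comparison in the root assays, and send over the plant numbers.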